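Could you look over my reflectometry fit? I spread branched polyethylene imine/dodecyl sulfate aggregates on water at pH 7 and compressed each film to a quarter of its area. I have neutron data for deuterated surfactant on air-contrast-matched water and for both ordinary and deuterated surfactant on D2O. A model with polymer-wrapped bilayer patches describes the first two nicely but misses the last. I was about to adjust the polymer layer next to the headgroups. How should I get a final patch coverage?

Your curves come from three separately prepared films, each reflecting neutrons according to its own scattering length density profile. A layer's value is Σφᵢρᵢ, summed over component volume fractions and scattering length densities after correcting for proton exchange. Against D2O, a 40% deuterated bilayer differs by only about 0.15 × 10⁻⁶ Å⁻², while a 60% polymer layer differs by about 2.5 × 10⁻⁶ Å⁻². Your last curve therefore reveals patches chiefly through their wrapping.

Those films need not have equal coverage. In this mixture, patches covering around two fifths of the surface in two contrasts can be undetectable with deuterated surfactant on D2O. The mechanism is unproven, but test the possibility before touching the bound polymer.

1. Simulate the troublesome curve with just chains, headgroups and bound polymer. Delete the bilayer together with the polymer beneath it, because deleting the bilayer alone changes almost nothing.

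2. Extend the simulations for all three contrasts from zero to beyond your current coverage, to see what each can resolve.

3. Refine one set of chain, headgroup and bound-polymer parameters, requiring one headgroup per chain.

4. Use common thicknesses for the extended layers, but give each contrast its own bilayer and underlying-polymer volume fractions, with lower bounds of zero. Return to the fully shared model unless this fits clearly better.

5. Add up the surfactant using Γ = Σφd/(N_A V), with surfactant volume fraction φ, thickness d, Avogadro's number N_A and molecular volume V. Compare it with the air-contrast-matched measurement at Q = 0.01–0.03 Å⁻¹. More than a full monolayer, about 4.2 μmol/m², supports patches only for that isotopic composition.

If separation wins, quote coverage by composition and describe any zero as "no extended structures resolved". Film variability or misassigned polymer could also contribute, so spread fresh films and examine all three compositions by ellipsometry.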